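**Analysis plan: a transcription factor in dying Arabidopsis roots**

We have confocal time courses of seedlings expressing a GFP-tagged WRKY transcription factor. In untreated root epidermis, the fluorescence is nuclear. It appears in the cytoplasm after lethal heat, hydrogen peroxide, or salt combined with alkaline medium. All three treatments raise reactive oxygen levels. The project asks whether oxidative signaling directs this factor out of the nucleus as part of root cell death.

The usual analysis would credit the signal common to all three stresses and confirm it with an antioxidant. However, dying cells can release many nuclear proteins together, and an antioxidant that keeps cells alive could prevent that too. Under any of these stresses, the whole shift could be nonspecific.

First, select a related WRKY protein with similar size and resting nuclear localization, and give it a comparable fluorescent tag. If it is likely to share the proposed regulation, substitute an unrelated soluble nuclear protein. Do not use tagged histone H2B, which can remain in a leaky nucleus.

Second, and most importantly, image the pair under every stress. Match root zone, cell type and timing, and include frames before propidium iodide enters the cells. A comparator retained under peroxide cannot vouch for heated roots.

Third, integrate background-subtracted fluorescence over the cytoplasm (C) and nucleus (N), and compute C/(C+N) for each protein. Assess shifts against variation among untreated seedlings. Confirm them by fractionating the endogenous proteins.

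Fourth, reach one verdict per stress. If only the target moves, report selectivity relative to the chosen protein. If both move, report release that is not specific to the target. If the comparator cannot be measured, describe the localization and leave specificity untested. Joint movement does not reveal its own cause, so test an inert nuclear reporter before claiming that nuclei leak.

Fifth, pursue pathways for the selective stresses. If the combined treatment qualifies, apply salt and alkaline medium separately before naming a signal. Then use inhibitors and signaling mutants, keeping the comparator in each experiment.

Sixth, measure death under every stress in plants lacking the factor, with and without a version confined to the cytoplasm. Include the stresses that release both proteins, since the factor could act in the cytoplasm however it arrived.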